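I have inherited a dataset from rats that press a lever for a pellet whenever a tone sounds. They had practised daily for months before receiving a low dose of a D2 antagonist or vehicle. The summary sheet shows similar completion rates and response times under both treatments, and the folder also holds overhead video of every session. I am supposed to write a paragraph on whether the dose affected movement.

Everything on that sheet describes a rehearsed response to a cue. Such responses can hold up under weak dopamine blockade while unprompted movement declines, so I need two separate predictions. I expect pressing to be preserved, but wandering between trials may well be reduced.

The video lets me test the second prediction. I will track each rat, exclude the periods from tone onset through pellet consumption, and divide the remaining distance travelled by the remaining minutes. Then I will compare drug with vehicle within each animal, also examining movement near the lever and away from it. Pellet retrieval time would be a poor substitute, because retrieval is as practised as pressing.

If movement falls throughout the box, I will write that the dose was active and probably suppressed general activity while sparing the task. A fall only near the lever would point towards engagement.

The evidence for this difference in sensitivity is thin, and I cannot assume its size in lever-trained rats. My paragraph will wait for the tracking.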